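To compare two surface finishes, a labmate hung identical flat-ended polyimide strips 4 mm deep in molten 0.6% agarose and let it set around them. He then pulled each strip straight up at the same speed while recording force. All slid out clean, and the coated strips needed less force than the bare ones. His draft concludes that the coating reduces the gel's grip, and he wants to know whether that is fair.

Compare the peak pull-out forces directly, as he has done. Subtract the reading for each freely hanging strip, average within each finish, and report the difference with its uncertainty. Equal dimensions, depth and speed make this a fair comparison of adhesion and friction together.

Flat ends deserve suspicion when they are driven into set gel. There they can produce cone-shaped cracks and pack material ahead of them, so that force grows far faster than it does for a thin point cutting straight. A rising insertion force therefore cannot be assigned to fracture or rubbing without viewing the crack and testing friction.

His gel, however, set around the strips, and their only motion was outward. No tip advanced through it, and the strips came away clean. Staining for insertion cracks would add nothing, and his conclusion stands.

He should keep the claim to pull-out under these conditions. Forces in agarose do not always agree from lab to lab, so repeating the comparison in a fresh batch is a sensible check on the effect's size.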